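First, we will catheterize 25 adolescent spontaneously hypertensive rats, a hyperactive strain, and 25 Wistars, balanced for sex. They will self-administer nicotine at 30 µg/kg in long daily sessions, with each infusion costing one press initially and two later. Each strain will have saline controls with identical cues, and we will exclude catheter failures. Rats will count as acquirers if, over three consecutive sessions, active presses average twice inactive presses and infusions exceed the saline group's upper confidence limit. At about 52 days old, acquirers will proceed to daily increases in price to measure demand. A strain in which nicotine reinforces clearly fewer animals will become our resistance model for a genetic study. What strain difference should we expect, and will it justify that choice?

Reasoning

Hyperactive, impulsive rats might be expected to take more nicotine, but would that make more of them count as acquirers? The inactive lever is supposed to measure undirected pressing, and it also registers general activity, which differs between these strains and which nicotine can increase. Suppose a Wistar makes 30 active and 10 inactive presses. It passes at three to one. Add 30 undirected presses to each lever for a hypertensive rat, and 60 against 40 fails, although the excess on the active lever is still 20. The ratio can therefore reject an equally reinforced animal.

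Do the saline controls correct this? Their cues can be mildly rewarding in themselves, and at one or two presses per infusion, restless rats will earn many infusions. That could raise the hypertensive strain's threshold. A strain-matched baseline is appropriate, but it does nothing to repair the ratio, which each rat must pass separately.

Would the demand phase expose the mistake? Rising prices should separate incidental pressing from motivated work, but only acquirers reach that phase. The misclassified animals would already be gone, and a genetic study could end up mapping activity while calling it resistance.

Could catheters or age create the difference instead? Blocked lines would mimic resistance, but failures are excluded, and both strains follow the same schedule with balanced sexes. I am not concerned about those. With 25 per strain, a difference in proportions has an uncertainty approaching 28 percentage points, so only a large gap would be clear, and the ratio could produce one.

Does that mean the strains are equally reinforced, or will take similar amounts? It does not. A biased ratio could coexist with a real difference in intake, and nothing in the design lets me predict that difference. What I can do is separate two kinds of failure. A rat taking no more than the saline animals gives little sign of reinforcement. A rat taking substantially more while pressing both levers may simply have no need to choose while infusions are cheap. Raising the price would test that.

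I expect, with moderate confidence, that fewer hypertensive rats will qualify early, but that alone would not justify a resistance model. I would also advance every patent rat that exceeds the saline limit and fails only the lever ratio, counting it as a late acquirer if it reaches two to one over a prespecified window during escalation. I would not reapply the intake threshold there, since consumption falls with price. Only a clear gap that survives counting those animals would support the genetic study.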